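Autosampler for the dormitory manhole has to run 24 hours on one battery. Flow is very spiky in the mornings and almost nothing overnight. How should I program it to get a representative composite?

Use flow-paced sampling if you can get a flow meter in, taking a fixed aliquot each time a set volume passes. That captures the morning surge and saves the battery overnight. Without a meter, use a variable time schedule that follows building water use.

1. Estimate daily flow from a few days of logging or water meter readings, treating weekends separately.
2. Aim for about 100 aliquots of 50 to 75 mL in a 10 L bottle. For 40,000 L a day, that means one every 400 L. Frequent small aliquots catch individual flushes better, but volumes below 50 mL are often inconsistent.
3. If pacing by time, start with every 5 minutes from 06:00 to 10:00, every 20 minutes until midnight and hourly overnight. That gives 96 aliquots. Adjust so each period's share of aliquots matches its share of flow. If your sampler allows only one interval, collect every 15 minutes into hourly bottles and blend them in proportion to water use.
4. Save power with short tubing, minimal lift, one purge before and after each draw, and no more than one rinse or retry. Repeated attempts on a dry pipe drain the battery quickly.
5. Secure a low-profile strainer in the flowing channel, with the tubing sloped to drain. If it's too shallow, a small weir can help, provided it doesn't trap solids.
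6. Calibrate the aliquot at the actual lift, enable the full-bottle shutoff and pack the base with ice. Start in the afternoon so the bottle change doesn't split the morning peak.

Do a full trial day with a freshly charged battery, then compare the collected volume with the expected total and read the log. Misses overnight matter little, but morning misses usually mean wipes on the strainer, so clear it at every visit. If the battery falls short, drop the rinse and cut to about 70 aliquots, keeping the same weighting. Shake the composite well before subsampling.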